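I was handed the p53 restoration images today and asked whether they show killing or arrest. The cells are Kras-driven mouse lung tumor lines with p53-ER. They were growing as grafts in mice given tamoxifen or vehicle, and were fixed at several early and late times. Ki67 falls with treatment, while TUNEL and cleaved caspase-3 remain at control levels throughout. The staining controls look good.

Most people would compare treated with vehicle and report arrest. Is there any reason I shouldn't? I would hesitate over monolayers, because plastic can hide p53-driven apoptosis. Then I would measure death in Matrigel beside 2D, checking the difference myself because labs get mixed results.

But these cells were inside tumors when p53 came on, so no dish could have masked their response. Gels are unnecessary here. I'll score the sections, compare groups at each time using mice as replicates, and report arrest without detectable apoptosis at the times sampled.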